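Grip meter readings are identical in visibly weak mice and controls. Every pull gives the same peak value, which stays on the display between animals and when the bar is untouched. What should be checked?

The meter is most likely holding an old peak, which only a stronger pull would replace. Check in this order:

1. Clear the peak and zero the unloaded gauge. These may be separate buttons, and the peak needs resetting before every pull.
2. Switch to live force mode and pull gently. The reading should rise and return to zero. If it stays frozen, turn off display hold, disconnect any computer and restart with reliable power.
3. If it remains stuck, especially near full scale, look for a jammed bar or transport lock. Otherwise, suspect an overloaded sensor needing repair.

Before retesting, apply 50 and 100 g weights along the sensor axis, expecting about 0.49 and 0.98 N. Discard the identical readings and retest rested mice, using an inverted screen hang if the meter needs servicing.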